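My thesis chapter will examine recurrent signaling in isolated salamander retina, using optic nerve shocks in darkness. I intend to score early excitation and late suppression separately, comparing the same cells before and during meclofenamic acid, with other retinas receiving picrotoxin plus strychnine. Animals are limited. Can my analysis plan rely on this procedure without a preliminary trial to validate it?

Yes. The procedure works in this preparation under these conditions, and each cell serves as its own control. Separating the phases matters because meclofenamic acid removes suppression in most cells while leaving excitation. Bath controls and missing antidromic spikes cannot replace that comparison, as neither establishes a network origin.

1. Retain about 5 mm of nerve and hold its tip in a suction electrode. For each condition, apply 100–200 bipolar pulses of 10–50 V and 0.02–0.5 ms at intervals of 1–1.5 seconds.

2. Include cells whose spontaneous rate exceeds 1 Hz. Budget for only a minority qualifying, with roughly a third of those excited and a fifth suppressed.

3. Divide spike times at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test each bin's rate against the 320 ms before stimulation with 10,000 bootstrap resamples, at a Bonferroni-corrected 0.05. Classify a first-bin increase as antidromic, bearing in mind that the artifact obscures the first few milliseconds.

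4. Score both phases before and during 100 µM meclofenamic acid. Where suppression alone is lost, conclude that coupling by itself is unlikely to account for excitation. Where both are lost but antidromic and baseline firing remain, consider coupling for both. Where suppression is retained, verify the block independently before interpreting it.

5. In the other retinas, score both phases before and during 100 µM picrotoxin plus 1 µM strychnine to determine their dependence on inhibition.

6. Confirm uncoupling and test glutamate blockers before describing any surviving excitation as intrinsic. Its cause is unsettled, with altered excitability, residual coupling and chemical excitation all possible.

Proceed directly to the main recordings. In the chapter, present suppression that needs both coupling and inhibition as circuit feedback, and give excitation its own section based on its own drug results.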